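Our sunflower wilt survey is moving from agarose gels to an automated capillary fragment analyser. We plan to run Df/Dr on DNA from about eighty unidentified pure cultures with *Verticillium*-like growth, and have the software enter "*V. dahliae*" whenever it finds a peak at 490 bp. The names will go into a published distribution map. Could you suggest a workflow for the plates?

A peak arises when the PCR makes a product and the analyser estimates its length from migration. Df/Dr can make a 490 bp product from *Gibellulopsis nigrescens* cultures as well as from *V. dahliae*. Changing the detector cannot turn length into identity, even when the colony looks right. The finding comes from one laboratory, its cause is unresolved, and your reagents may behave differently.

Begin with fresh DNA from two or three authenticated *G. nigrescens* isolates, at your highest routine input and tenfold diluted, alongside *V. dahliae*, extraction blanks and no-template wells. Sequence any unexpected product. If only *V. dahliae* amplifies, the screen is fit for routine sorting. Reserve a *G. nigrescens* well on every plate.

Because you will publish the names, amplify and Sanger-sequence ITS from the positives with ITS1/ITS4 regardless. Align the reads with trusted references, cut them to equal length and build a tree rooted on *G. nigrescens* NR_149327. Have the software record "screen positive", and add a point to the map only when the tree supports it.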